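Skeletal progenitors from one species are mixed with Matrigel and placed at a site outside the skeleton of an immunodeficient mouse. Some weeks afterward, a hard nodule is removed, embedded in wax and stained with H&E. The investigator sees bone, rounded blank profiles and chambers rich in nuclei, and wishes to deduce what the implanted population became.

Begin with how a blank profile arises. An adipocyte consists mostly of a lipid droplet, which processing solvents dissolve. A pocket of gel can persist for eight weeks and also appear empty. Hence blank area equals adipocyte area plus other clear space, and H&E cannot separate the terms. The first may be zero.

Separating them is the essential step, and it requires properties that gel lacks. Adipocytes contain neutral lipid coated with perilipin. The protein survives wax embedding, whereas the lipid does not, so immunostain for perilipin and reserve frozen tissue for Oil Red O. Because a failed stain also gives no signal, include identically prepared fat.

Three conclusions are possible. Positive rims supported by lipid establish adipocytes. Two valid negatives indicate non-adipocytic spaces, presumably matrix. Omitting the stains leaves identity unknown. The matrix attribution has only indirect support from one system, and other ossicles do form fat, so each system needs testing. Nor does absent fat imply absent potential.

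Now consider how a chamber fills with nuclei. Either inflammatory cells arrive or blood production becomes established. Production predicts features shared with native marrow, so look for erythroid, granulocytic and lymphoid precursors, megakaryocytes and sinusoids carrying red cells, supported by endomucin and CXCL12 staining. It also predicts progenitors, so analyze fresh cells for the lineage-negative, Sca-1-positive, c-Kit-positive population, and distinguish myeloid and erythroid progenitors by CD34 and CD16/32. Rarity makes large event counts necessary. Since implantation inflammation should fade within about a month, serial harvests should show progenitors persisting beyond it. These observations warrant "marrow-like," while niche function requires long-term reconstitution.

Finally, two animals contributed cells, so identity does not establish origin. Colocalize a donor marker with osteopontin in bone or collagen II in cartilage, sampling cartilage at one to two weeks because bone supplants it. Use mouse-specific CD45 for the blood cells, which should be host-derived. Only tissues passing both tests count as donor products.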